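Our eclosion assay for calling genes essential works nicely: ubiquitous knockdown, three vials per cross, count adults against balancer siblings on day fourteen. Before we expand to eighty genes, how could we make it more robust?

The biggest gain would come from using two non-overlapping hairpins per gene, since replicate vials can't reveal an off-target effect or a weak line. I'd keep your design and add the following.

1. Run controls in every batch. Include the driver crossed to the library's background strain, a neutral hairpin such as mCherry, hairpins against dispensable genes, and known lethal and semi-lethal hairpins to catch drift in sensitivity.

2. Standardize the crosses. Use about five virgins and three males, always in the same direction, at 25°C, and remove parents after three days. Set up one replicate on a separate day, and work in batches of about twenty genes.

3. Count on days 12, 14 and 18, clearing the adults each time. This separates delay from death and finishes before the next generation emerges. Score the sexes separately, and invert vials before eclosion so that immobile adults aren't lost in the food.

4. Fix the calling rules beforehand. I'd require 100 balancer siblings per cross and normalize the knockdown-to-sibling ratio to the neutral control. Reasonable cutoffs are below 10% for lethal and 10 to 50% for semi-lethal, with both hairpins agreeing.

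5. Check the stocks. Balanced hairpin lines change the expected ratios, and some VDRC KK lines carry an insertion at 40D that can cause lethality through tiptop misexpression, so confirm those hits with another library.

6. Treat survival as inconclusive until knockdown is verified, using qPCR on the negatives that matter. You can retest at 29°C and add UAS-Dicer-2 for long hairpins, but distrust lethality that needs both, since hairpins against dispensable genes can then kill too. When hairpins disagree, use a third line or a mutant.

7. Report hits as knockdown-lethal until a germline null over a deficiency, or a rescue, confirms they are essential. Unrelated artifacts can each kill flies, so even RNAi and somatic CRISPR can agree misleadingly. If the null is healthy, repeat the knockdown in it. Persistent lethality indicates an artifact, while protection suggests genetic compensation.

If you can, keep the driver over TM6B carrying Tubby. You can then recognize knockdown larvae and pupae and get the lethal stage from the same vials. Before scaling up, run about ten genes with known null phenotypes, half lethal and half viable, under coded labels to get a rough idea of your error rate.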